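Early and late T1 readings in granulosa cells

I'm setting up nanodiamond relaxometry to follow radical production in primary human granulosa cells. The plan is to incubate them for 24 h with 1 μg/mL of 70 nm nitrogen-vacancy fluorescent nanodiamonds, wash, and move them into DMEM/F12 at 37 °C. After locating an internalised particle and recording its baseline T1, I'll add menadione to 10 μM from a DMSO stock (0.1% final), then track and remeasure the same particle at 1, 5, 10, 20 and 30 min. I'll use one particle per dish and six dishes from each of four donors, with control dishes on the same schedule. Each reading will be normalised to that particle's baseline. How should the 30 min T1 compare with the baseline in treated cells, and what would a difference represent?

Your readout depends on unpaired electrons near the diamond producing magnetic noise that speeds NV relaxation. Menadione enters cells quickly and redox cycles, generating semiquinone and superoxide within minutes. Although these radicals are short-lived, continued cycling can sustain a raised level throughout your 30 minute window.

One competing explanation is drift from the measurement itself. Repeated green illumination can generate radicals or alter NV charge state, and a particle may move into a different chemical environment. Such drift would have to approach the size of the menadione response to change your reading. Following the same particle removes the large differences between diamonds, and identically illuminated control dishes will show the remaining drift, so this is unlikely to mislead you. Keep the medium's pH steady on the stage in both groups.

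The other consideration is DMSO, which at 0.1% is about 14 mM and can scavenge hydroxyl radicals. It does not appreciably remove superoxide or stop redox cycling, so it might trim the response but is unlikely to abolish it. Your control dishes should receive the same 0.1% DMSO.

I expect T1 at 30 minutes to be shorter than baseline in treated cells, giving a normalised value below 1, while controls stay near 1. The earliest readings may show little change, and the size of the fall will vary with particle position. The decline beyond that in controls represents a net increase in paramagnetic species within at most a few tens of nanometres of the particle, most reasonably menadione-driven radicals. It reflects the local balance of production and removal, so it is neither cumulative production nor a whole-cell concentration. It also cannot identify the radical or directly detect hydrogen peroxide, which has no unpaired electrons.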